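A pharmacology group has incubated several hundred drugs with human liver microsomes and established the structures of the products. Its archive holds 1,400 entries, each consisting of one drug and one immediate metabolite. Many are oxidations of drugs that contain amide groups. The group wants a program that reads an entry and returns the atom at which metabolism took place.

Such entries arise because analysts record the drug and its metabolite while leaving out co-reactants. An oxygen added by an enzyme therefore has no recorded source.

It follows that a correct alignment must leave that oxygen unmatched. Maximum common substructure (MCS) alignment allows this by pairing only the shared framework. RXNMapper may instead assign the amide oxygen to the new hydroxyl, falsely marking the amide. This probably explains why it gives roughly twenty percentage points fewer exact labels and about three times as many partial ones. LocalMapper performs like MCS, so learning itself is not the problem.

Hence, standardise both structures and align them by MCS. For additions, label the atom gaining a neighbour. For losses, label the departing carbon, or a departing heteroatom's retained neighbour. Apply specific rules to cases such as ester hydrolysis, which takes the carbonyl carbon. Include symmetric equivalents and review complex changes manually.

The ranking has limited support, and its explanation is unmeasured. Check it against hand labels, tallying exact, partial and neighbour-only agreement separately.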